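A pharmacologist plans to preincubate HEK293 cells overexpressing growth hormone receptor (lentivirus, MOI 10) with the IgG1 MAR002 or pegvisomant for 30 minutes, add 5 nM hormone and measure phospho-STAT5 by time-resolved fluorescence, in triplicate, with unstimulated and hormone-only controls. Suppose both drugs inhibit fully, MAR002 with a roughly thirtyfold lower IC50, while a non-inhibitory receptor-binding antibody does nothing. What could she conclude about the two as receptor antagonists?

The obvious reading is that both drugs fully antagonise growth hormone signalling to STAT5, and that MAR002 is about thirtyfold more potent. The inactive receptor-binding antibody shows that merely attaching an antibody to the receptor is not enough.

Could overexpression have manufactured that ranking? Spare receptors can raise an IC50, because more of them must be blocked before the signal falls, but both drugs face the same cells, hormone dose and preincubation. Abundant receptor can also deplete free drug, but this would penalise the tighter binder most and narrow the gap. High receptor density may favour bivalent IgG binding and alter the exact ratio. However, the receptor already forms dimers at ordinary densities, and avidity is a legitimate part of an antibody's potency. None of this gives good reason to expect so large a difference to vanish.

The straightforward conclusion holds. Both are effective receptor antagonists with the same maximal inhibition, and MAR002 achieves half-maximal blockade at roughly one-thirtieth of the concentration in these cells against 5 nM hormone.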